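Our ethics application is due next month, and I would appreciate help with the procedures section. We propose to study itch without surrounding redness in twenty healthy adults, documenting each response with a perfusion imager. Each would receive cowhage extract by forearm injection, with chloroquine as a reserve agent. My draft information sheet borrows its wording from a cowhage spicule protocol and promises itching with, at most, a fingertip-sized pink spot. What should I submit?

Revise the agents and the information sheet together. The fingertip description fits spicules, which dilate vessels over roughly 1 cm². An injection of cowhage extract flares over about ten times as much skin and is painful more often. Chloroquine also flares widely when injected, so neither serves your aim.

Name BAM8-22 as the main agent and β-alanine as the reserve. Usable concentrations are 0.04 mg/mL and 8.9 mg/mL respectively, in sterile synthetic interstitial fluid at pH 7.4. Request 50 µL intracutaneous injections at separate volar sites, 10 minutes apart, including vehicle and a histamine control to verify flare detection.

Specify scans at baseline, 1.5 and 3.5 minutes, and separate itch and pain ratings for 6 minutes. State that each trial will be classified from its own images and ratings.

Tell participants that about four in five people get mild itch, about two in three get mild pain, and BAM8-22 may leave a small red patch. Explain that the histamine site will redden more widely. Submit that version, with injected cowhage and chloroquine removed.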